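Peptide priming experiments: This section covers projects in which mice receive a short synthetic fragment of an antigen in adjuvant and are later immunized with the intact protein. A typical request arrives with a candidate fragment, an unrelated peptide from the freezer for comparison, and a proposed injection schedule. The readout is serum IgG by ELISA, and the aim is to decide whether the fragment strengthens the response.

A quick two-group result could credit the fragment for a difference caused by its comparator. Even a nonhomologous peptide that provokes nothing detectable after priming may leave final titers some threefold lower.

1. Always include concurrent adjuvant-only priming, followed by identical protein immunizations. This matters most, because it reveals which peptide changed the response. Add buffer alone to assess the adjuvant.
2. Allow at least 16s²/d² mice per group, with s the log10 standard deviation and d the log difference sought. This gives roughly 80% power before allowing for multiple comparisons.
3. Apply ANOVA with Tukey intervals to log10 titers, because you need all three main contrasts.
4. Require the fragment to surpass both adjuvant alone and the unrelated peptide, since beating a suppressed group demonstrates no benefit.
5. Assay responses to the unrelated peptide at the end, because early tests can miss them.

We have little evidence on how common suppression is, so apply no standard correction. A comparator that has already matched adjuvant alone through your complete regimen is less worrying.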